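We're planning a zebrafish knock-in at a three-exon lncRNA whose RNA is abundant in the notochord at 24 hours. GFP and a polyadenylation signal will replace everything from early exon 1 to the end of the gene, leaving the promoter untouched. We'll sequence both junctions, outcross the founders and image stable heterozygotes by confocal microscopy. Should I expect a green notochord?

Best answer: Notice that your prediction comes from the intact locus, while your signal will come from one that has been hollowed out. Promoters don't always work alone. Introns and exons can help to determine where a transcript is made and whether it is processed properly. If your notochord expression depends on such help, GFP will be faint or absent, and you could discard a correctly targeted family as a failed knock-in.

So green is a reasonable hope, but the design is unvalidated. A replacement can knock out a lncRNA successfully and still be useless for seeing it. Mouse Hotair behaves this way: lacZ replacing almost the whole gene from exon 1 gives the mutant phenotype without the expression pattern, while an insertion replacing from exon 2 gives both. Lost internal elements are only a suggested cause, and most mouse exon 1 replacements stain, so I can't give you odds for fish.

If imaging is the priority, retain exon 1 and the first intron, and start in exon 2 with a Kozak consensus and start codon for GFP. Make a full deletion separately if you need a sure null. Whichever you build, identify carriers by PCR, then image about five beside noncarrier siblings and a proven GFP line. If carriers are dark while the control glows and stage-matched wild types contain the RNA, suspect the allele and map by in situ hybridization.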